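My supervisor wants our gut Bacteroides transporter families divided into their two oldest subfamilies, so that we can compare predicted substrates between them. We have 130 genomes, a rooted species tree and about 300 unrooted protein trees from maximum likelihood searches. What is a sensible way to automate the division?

Trees like yours arise through inheritance, duplication, loss and transfer between neighbors, and estimation from finite alignments adds mistakes. Your subfamilies are the two sides of the root. Choosing that root by the cheapest event history works when transfers are scarce, but rampant transfer pulls it outward, leaving you comparing one or two proteins against all the rest.

Run minimal ancestor deviation (MAD) first. It finds the root that puts ancestors closest to halfway between their descendant pairs, and it copes better with transfer and topological mistakes, although strong rate variation hurts it.

Then reconcile each result with the species tree. If there are no more than about five transfers per hundred leaves, or ten for exceptionally accurate trees, reroot by parsimony. Charge 1 per loss, 2 per duplication and 5 per transfer. The usual transfer charge of 3 roots less accurately, even where exchange is frequent. Split all remaining families at their MAD roots, even if those score slightly worse, because adjusting costs will not make reconciliation competitive there.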